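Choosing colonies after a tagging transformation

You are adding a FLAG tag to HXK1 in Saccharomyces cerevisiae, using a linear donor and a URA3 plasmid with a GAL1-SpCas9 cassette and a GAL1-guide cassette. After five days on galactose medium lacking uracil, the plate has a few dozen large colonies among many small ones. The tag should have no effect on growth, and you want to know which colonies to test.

Pick small, well-separated colonies, and confirm the tag by PCR from outside the donor arms, followed by sequencing. Your plasmid has two GAL1 promoters, which can recombine. This probably removes editing machinery while leaving URA3, so the affected cells form large colonies that are often unedited. Cells with an intact plasmid are slowed by nuclease expression and break repair, even when the tag is harmless. Count the promoters again whenever you change vectors. A plasmid with one GAL1 copy also gives mixed sizes, but there size is not known to predict editing.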